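A fly biologist would naturally assume that plain agar is the fairest stage for a behavioral test. Yet larvae that flee yeast paste containing the bacterium Erwinia carotovora on nutrient agar stay put on plain agar. The bacteria probably need fresh nutrients to make their repellent, and the yeast is not enough.

The difficulty extends well beyond flies. When a measurement relies on microbes doing something, their surroundings must supply the means.

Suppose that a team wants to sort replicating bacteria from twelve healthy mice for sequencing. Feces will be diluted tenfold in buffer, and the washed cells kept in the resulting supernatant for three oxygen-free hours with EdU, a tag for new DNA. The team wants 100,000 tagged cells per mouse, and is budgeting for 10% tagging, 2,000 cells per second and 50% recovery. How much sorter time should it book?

The schedule assumes activity in a medium chosen for seeming natural. Short of nourishment, living cells may produce nothing to detect. Here the supernatant is the plain agar and new DNA is the repellent, so the 10% is likely to be far too hopeful. The arithmetic promises about 17 minutes per mouse, but the whole booking could pass with nearly empty tubes.

In fact, diluted mouse fecal supernatant gives essentially no tagging in three hours, probably because it cannot support replication. Longer sorting won't help. The team should mix it equally with oxygen-free, reduced brain heart infusion broth, which gives tagging similar to pure broth, although it reveals which cells can replicate in that mixture and not which were doing so in the gut. It should then measure the tagged fraction in these mice, subtract a no-EdU control, and book by dividing the target count by the product of fraction, rate and recovery.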